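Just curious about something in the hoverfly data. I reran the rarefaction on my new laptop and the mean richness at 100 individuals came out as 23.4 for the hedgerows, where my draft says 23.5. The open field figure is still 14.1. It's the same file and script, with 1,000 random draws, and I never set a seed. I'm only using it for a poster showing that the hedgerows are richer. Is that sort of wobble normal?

Yes, that's normal. Without a seed, each run takes a different 1,000 random draws, so the mean shifts slightly, and it would have done so on the old laptop too. If richness varies by about two species between draws, the mean has a standard error of roughly 0.06, which is easily enough to change the last digit. Rounding can also make a tiny shift look larger, as 23.44 and 23.46 print as 23.4 and 23.5. The open field figure will have moved a little as well, just not enough to show.

Either number is fine for the poster. The gap between habitats is more than nine species, so your conclusion is untouched, and you could simply say about 23 species against 14 per 100 individuals.

To keep the figure steady, set a seed at the top of the script, such as set.seed(1) in R, run it once more and use that result in both the text and the plot. If you'd rather have no wobble at all, rarefy in the vegan package calculates the expected richness exactly, without random draws.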